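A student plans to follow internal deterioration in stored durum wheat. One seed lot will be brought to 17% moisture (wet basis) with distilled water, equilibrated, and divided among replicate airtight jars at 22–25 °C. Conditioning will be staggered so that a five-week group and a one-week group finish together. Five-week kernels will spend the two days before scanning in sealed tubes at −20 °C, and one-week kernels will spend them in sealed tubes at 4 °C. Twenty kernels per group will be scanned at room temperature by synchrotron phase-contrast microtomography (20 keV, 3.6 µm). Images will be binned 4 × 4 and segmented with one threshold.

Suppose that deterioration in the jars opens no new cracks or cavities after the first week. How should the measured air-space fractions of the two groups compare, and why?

Microtomography distinguishes air from tissue, and binning here gives 14.4 µm voxels, so the measured fraction reflects cracks and cavities a few tens of micrometres across or larger. The groups will differ only if storage or handling changes those spaces.

Freezing only the five-week kernels could do so if ice formed inside them. However, 17% moisture is about 0.20 g of water per gram of dry matter, below the roughly 0.25–0.30 g at which freezable water appears in cereal grain. The water is held by starch and protein, so essentially no ice forms at −20 °C. Respiration adds little water because airtight jars limit the oxygen supply. Thermal contraction is slight and reverses on warming, and the sealed tubes prevent drying cracks.

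The two groups should therefore have about the same air-space fraction, within kernel-to-kernel variation. Both contain the original voids and any formed during wetting or the first week, and neither the extra four weeks nor the freezer should add measurably to them.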